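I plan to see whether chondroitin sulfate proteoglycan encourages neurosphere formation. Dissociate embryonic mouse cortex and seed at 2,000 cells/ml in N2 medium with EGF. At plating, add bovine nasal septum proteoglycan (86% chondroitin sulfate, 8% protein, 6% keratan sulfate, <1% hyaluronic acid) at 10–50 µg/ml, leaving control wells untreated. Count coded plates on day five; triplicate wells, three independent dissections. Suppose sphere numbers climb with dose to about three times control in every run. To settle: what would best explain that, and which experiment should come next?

Let's follow one cortical progenitor. It has just lost its neighbours and much of its surface matrix, and it lands in lean medium at two cells per microlitre, where anything it secretes is diluted away. Over the next hours it may die, differentiate, or hold on and divide in response to EGF. Few cells make spheres, so rescuing a small fraction could triple our count. The proteoglycan arrives just when that is being decided, although we only see the outcome five days later.

Could our cell be responding to keratan sulfate? We supply just 0.6–3 µg/ml of it, against about 9–43 µg/ml of chondroitin sulfate. It would need roughly fourteen times the potency by mass to contribute equally, and we have little reason to expect that. It is also largely attached to the same aggrecan core, so the proteoglycan would still be the active material.

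Could the cell simply be kept from sticking down, or be clumping with others? Aggrecan does discourage attachment, but for that to explain a tripling, controls would have to lose about two thirds of their potential spheres as adherent colonies. That is unlikely on uncoated plastic without serum, and we would see it. Collisions are also too infrequent in undisturbed wells at this density to be the likely cause.

Our best reading is that the proteoglycan really promotes sphere formation, probably by helping EGF-responsive progenitors survive and start dividing, though counts alone don't show increased self-renewal. Next we should find which part does it, comparing intact and mock-digested material with chondroitinase ABC-digested material, free chondroitin sulfate chains at matched doses, and a keratanase digest. We should remove enzyme and fragments before plating, so our cell's own chains are spared. Loss of activity after chondroitinase, with activity from free chains, would implicate chondroitin sulfate, while retained activity would point towards the remaining core.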